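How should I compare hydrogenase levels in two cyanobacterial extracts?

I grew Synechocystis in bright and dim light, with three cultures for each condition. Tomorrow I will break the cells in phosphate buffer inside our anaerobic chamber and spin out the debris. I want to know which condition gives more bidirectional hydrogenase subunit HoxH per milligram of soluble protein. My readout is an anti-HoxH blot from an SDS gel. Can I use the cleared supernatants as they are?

Most people would load equal amounts of supernatant protein and compare the bands, and that is the right approach here.

Cleared extracts need extra care when you follow hydrogenase activity, such as H₂-dependent benzyl viologen reduction over hours. That reaction can stall early even in a chamber, which is the reason to desalt anoxically and then add 2.5 mM fresh reduced glutathione. Your readout, however, comes from an SDS gel. You will deliberately unfold the enzyme, and the antibody will detect HoxH whether or not it was active beforehand. Neither treatment is needed.

1. Break all six samples in the same way, keeping them cold and including protease inhibitors. Clear them at the same speed for the same time.
2. Measure protein in each supernatant, using standards made in the same buffer, and adjust the samples to one concentration.
3. Add ordinary reducing SDS sample buffer and heat at 95°C for five minutes. You can do this on the open bench.
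4. Load equal protein from every culture on one gel. Include a twofold dilution series of pooled extract and, if available, extract from a hoxH deletion strain to confirm the band's identity.
5. Run the gel, transfer the proteins, and image a total-protein stain of the membrane.
6. Block, incubate with anti-HoxH, wash, and incubate with the secondary antibody. Wash again and image without saturating the detector.
7. Subtract local background and check that each band falls within the linear part of the dilution series.
8. Divide each HoxH signal by its lane's total-protein signal. Compare the two conditions, treating each culture as one replicate and showing the individual values.

Report the result as relative HoxH abundance in the soluble fraction. Band intensity does not tell you how much of that protein is catalytically active.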